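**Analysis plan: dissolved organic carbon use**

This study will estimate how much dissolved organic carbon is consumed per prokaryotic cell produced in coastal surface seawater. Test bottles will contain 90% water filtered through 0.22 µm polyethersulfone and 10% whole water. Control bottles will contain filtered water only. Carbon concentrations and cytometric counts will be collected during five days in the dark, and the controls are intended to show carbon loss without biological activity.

Controls will be treated as live incubations. Around a tenth of heterotrophic prokaryotes pass this filter, forming a smaller-celled, taxonomically shifted community that may grow. Subtracting control carbon loss could therefore remove real consumption.

Because passage depends on the membrane, we will measure f, the blank-corrected ratio of filtrate to whole-water counts, defaulting to 0.12 if counts are unavailable. Test bottles should start at N × (0.1 + 0.9f), where N is whole-water abundance, or about twice nominal. We will calculate cell production from each bottle's time-zero count and report control carbon loss separately.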